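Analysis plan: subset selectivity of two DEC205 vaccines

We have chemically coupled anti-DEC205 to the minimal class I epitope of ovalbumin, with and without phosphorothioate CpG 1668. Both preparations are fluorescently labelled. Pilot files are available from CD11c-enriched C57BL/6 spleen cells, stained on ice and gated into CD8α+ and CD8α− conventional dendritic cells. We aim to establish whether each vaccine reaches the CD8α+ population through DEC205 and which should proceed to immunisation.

Brighter CD8α+ staining will not establish selectivity. The coupled epitope can itself bind both subsets on ice, leaving signal that resists receptor blockade and resembles Fc binding or aggregation. CpG adds another route. Our conclusions will rest chiefly on cargo-matched controls and competition.

1. Each vaccine will be compared on both subsets with cargo-free anti-DEC205 and an isotype bearing similar amounts of the same cargo. A bare isotype would miss cargo binding.

2. All reagents will be titrated from 0.3 to 120 nM, because coupling can raise the concentration needed for saturation. We will use 30 nM conjugate if it proves subsaturating.

3. Cells will receive competitors 15 minutes ahead of the conjugate: unlabelled anti-DEC205 at 100 µg/ml, free unbiotinylated epitope at 15 µM, or non-stimulatory phosphorothioate oligonucleotide at 5 µM. We will also test combinations, as one route may conceal another.

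4. The fraction blocked in each subset will be (unblocked − blocked)/(unblocked − background), calculated from median fluorescence. These fractions need not total one. We will infer peptide binding if free epitope largely clears isotype-peptide staining while only partly lowering targeted staining. Loss of signal with the oligonucleotide will implicate CpG.

5. If the epitope binds, we will rebuild with genetically fused full-length ovalbumin, keeping a longer peptide as the fallback. Receptor blockade must then abolish staining, and the matched isotype must remain near background. Any CpG-bearing version will be retested, since CpG can bring off-target binding back.

6. The final choice will depend on uptake and T-cell priming in mice, each measured against the matched isotype conjugate. Binding predicts function unreliably, and an isotype carrying minimal peptide and CpG can even prime better.

Existing binding evidence is sparse and mostly qualitative, so we will measure every shift in independent preparations. We will not attribute peptide binding to MHC class I, which remains untested.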